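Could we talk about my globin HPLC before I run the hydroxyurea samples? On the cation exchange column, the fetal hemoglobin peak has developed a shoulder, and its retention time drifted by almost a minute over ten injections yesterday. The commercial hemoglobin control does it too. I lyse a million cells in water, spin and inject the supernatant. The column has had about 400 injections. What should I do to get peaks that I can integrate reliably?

Your column or guard is probably fouled with lysate debris. Since the control misbehaves too, work through the system, reinjecting it after each step.

1. Replace the guard and inlet filter, particularly if pressure has risen.
2. Make fresh buffers and check their pH, since 0.1 unit can shift retention.
3. Run the manufacturer's cleaning procedure, hold the temperature steady and equilibrate for ten column volumes between runs.
4. If the shoulder remains, replace the column, which is reasonable after 400 injections. If only drift remains, check pump flow and leaks.

Spin future lysates at 16,000 g for ten minutes at 4°C and filter them. Keep the hydroxyurea pellets at −80°C until five control injections agree within about 0.1 minute, and include the earlier acetylated HbF peak consistently in your totals.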